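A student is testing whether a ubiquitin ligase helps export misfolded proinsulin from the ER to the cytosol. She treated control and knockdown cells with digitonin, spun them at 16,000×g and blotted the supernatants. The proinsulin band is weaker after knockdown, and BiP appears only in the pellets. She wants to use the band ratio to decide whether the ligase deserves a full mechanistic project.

**1. The only spin was at 16,000×g. Why does that matter?**
Transport vesicles stay suspended, so each band is an upper bound on the free proinsulin extracted. BiP largely stays in the ER and misses these carriers.

**2. Does the weaker band establish reduced export to the cytosol?**
No. Reduced vesicle traffic could also weaken it.

**3. What should she compare?**
She should compare supernatants cleared at 100,000×g for 30 minutes at 4°C, normalized to total proinsulin. They must lack the vesicle marker ERGIC-53, and trypsin should digest their proinsulin without detergent.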